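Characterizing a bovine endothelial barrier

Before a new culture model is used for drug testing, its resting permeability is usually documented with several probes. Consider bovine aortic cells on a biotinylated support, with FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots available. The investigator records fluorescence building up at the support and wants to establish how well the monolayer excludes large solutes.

Most people would first plot all three permeabilities against diameter. Such a curve is meaningful only for probes sharing a pathway, and the dots seem to travel through cells, bypassing the junctions. Their resting apparent permeability can be around four times that of avidin, which is only as big as albumin. Judge junctional selectivity from the two proteins, and report dots separately. Because that factor may not transfer to bovine cells, superimpose deposits on cell borders. Lines and corner spots indicate junctional passage, while diffuse signal suggests passage through, or retention within, cells.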